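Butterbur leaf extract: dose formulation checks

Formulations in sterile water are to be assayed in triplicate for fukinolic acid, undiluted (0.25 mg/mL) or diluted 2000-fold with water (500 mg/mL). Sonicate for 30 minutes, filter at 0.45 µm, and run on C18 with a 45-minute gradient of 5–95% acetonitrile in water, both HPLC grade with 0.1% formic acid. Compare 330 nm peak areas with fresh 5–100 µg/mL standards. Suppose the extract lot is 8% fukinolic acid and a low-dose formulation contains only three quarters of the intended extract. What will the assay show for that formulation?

At 8% fukinolic acid, a correct 0.25 mg/mL formulation contains 20 µg/mL, and one with three quarters of the extract contains 15 µg/mL. Both lie comfortably within the standards.

The detector responds to anything absorbing at 330 nm at that retention time, so a solvent peak could in principle conceal the shortfall. It would need to equal about 5 µg/mL of a strongly absorbing caffeoyl compound. Water, HPLC-grade acetonitrile and formic acid barely absorb at this wavelength, and trace impurities are very unlikely to approach that signal. A vehicle containing no extract should therefore give essentially flat baseline there, as a routine blank would confirm.

Related plant phenolics do absorb at 330 nm, but the long gradient should resolve most, and any overlapping signal would fall in proportion to the extract. Losses during sonication or filtration should be modest for this water-soluble compound and would deepen the apparent shortfall.

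The assay should therefore show about 15 µg/mL fukinolic acid, equivalent to roughly 0.19 mg/mL extract or 75% of nominal, correctly identifying the formulation as under strength.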